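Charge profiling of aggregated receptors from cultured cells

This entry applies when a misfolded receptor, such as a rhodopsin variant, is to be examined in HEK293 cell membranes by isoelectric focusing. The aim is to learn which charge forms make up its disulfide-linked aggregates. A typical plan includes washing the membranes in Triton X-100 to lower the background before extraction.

1. Divide the membranes into unwashed, Triton-washed and identically washed detergent-free samples. Triton makes certain single-pass protein aggregates in Saccharomyces resist focusing buffer, and mammalian receptors cannot be presumed exempt.
2. Extract in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, then spin to separate undissolved material.
3. Immunoblot matching shares of input, washes, extract and pellet in reducing SDS buffer to locate losses.
4. If every extraction fails, the test is inconclusive, so try SDS with reductant. If all recover most receptor, retain the wash. If detergent causes losses, omit it.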